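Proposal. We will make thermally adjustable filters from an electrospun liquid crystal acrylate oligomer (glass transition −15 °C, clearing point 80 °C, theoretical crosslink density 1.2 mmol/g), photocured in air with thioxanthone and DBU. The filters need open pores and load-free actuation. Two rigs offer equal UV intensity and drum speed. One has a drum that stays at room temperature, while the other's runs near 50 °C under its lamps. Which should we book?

Review. Readers may wonder whether the network will be too loose or too tight to actuate, but 1.2 mmol/g lies within the 0.9–1.4 range that can work for this chemistry. The choice turns on the fact that the product is shaped first and stabilized afterward. During any such gap, the loss of structure depends on how fast the material moves and on how long it is free to move. Heating increases the speed but can shorten the time by more.

For these filters, the gap ends when the acrylates gel. Until then, fibers merge across the pores and the mesogens lose the orientation needed for actuation. The first rig looks gentler, yet it may deliver clogged, feeble filters and make the whole concept seem unworkable.

I would book the second. With these soft oligomers cured in air, a collector near 50 °C can give both sharper fibers and better alignment than an unheated one. Earlier gelation is the probable explanation, though it is inferred, and the size of the benefit is unknown.

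Verify the drum's surface temperature, hold the chamber near 26 °C, and support a rapid cure with 8–16% thioxanthone and 12–20% DBU by oligomer mass. Because the evidence is slight, spin one batch on the first rig too. Wash both in dichloromethane, inspect pores by electron microscopy and alignment by polarized microscopy, and confirm the choice by thermal cycling without a load.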